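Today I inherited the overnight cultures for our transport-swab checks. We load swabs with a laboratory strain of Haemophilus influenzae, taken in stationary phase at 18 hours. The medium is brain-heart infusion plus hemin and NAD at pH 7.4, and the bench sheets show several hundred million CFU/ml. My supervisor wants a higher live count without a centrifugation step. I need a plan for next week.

My instinct is to keep the broth near neutral, or risk 7.7 at most. But these cells make acid as they grow, and they tolerate a start as high as 9.0. That should give me something like four times the live cells at harvest, probably because the base offsets their waste.

For 100 ml, I'll autoclave 3.7 g of powder in 90 ml of water, let it cool, titrate to 9.0 with 1 M NaOH, top up and filter. Hemin (10 µg/ml) and NAD (2 µg/ml) go in right before the cells, as NAD won't keep in alkali. Our recipe has no added ornithine, which would have ruled this out.

The evidence for 9.0 is narrow, so I'll set up 7.5 and 8.5 alongside it on Monday, Tuesday and Wednesday. All get matching inocula in 5 ml vented cultures at 37 °C, 5% CO₂ and 200 rpm. I'll record final pH and let the 18-hour plate counts decide, since OD can't distinguish living from dead. I should also check that the change doesn't affect recovery from swabs.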